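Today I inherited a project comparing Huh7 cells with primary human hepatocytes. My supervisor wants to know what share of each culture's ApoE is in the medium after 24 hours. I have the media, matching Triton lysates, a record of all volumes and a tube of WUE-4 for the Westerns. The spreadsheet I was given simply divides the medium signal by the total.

That division assumes the antibody sees ApoE equally well in both compartments. WUE-4 gives less signal from sialylated ApoE, denatured or not, and the secreted pool can be far more sialylated than the cellular one. I would underestimate the share outside, perhaps by a different margin in each cell type, and could create a difference between them.

My plan has four steps.

1. I will take two matched aliquots of every medium and lysate.
2. I will give one broad-specificity neuraminidase and the other buffer alone, then hold both at 37°C for an hour. SDS comes afterward because it can inactivate the enzyme.
3. I will run the partners together, looking for loss of the upper bands, unsaturated signals and no further increase with more enzyme.
4. I will scale the digested signals to the whole culture and calculate M / (M + C), where M is medium and C is lysate.

Repeating the calculation with the mock lanes will reveal the bias, for which no standard factor exists. Even the corrected share reflects release minus reuptake and degradation.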